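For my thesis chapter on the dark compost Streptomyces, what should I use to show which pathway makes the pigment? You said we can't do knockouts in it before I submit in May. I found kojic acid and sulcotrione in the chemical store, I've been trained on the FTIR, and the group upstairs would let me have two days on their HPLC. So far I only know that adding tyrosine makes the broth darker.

Use the two inhibitors as your main experiment and the HPLC to back them up. Tyrosine feeds both candidate routes, but kojic acid inhibits the tyrosinase behind DOPA melanin, while sulcotrione blocks the dioxygenase behind pyomelanin.

Grow triplicates in broth with 1 g/L tyrosine, comparing solvent alone, kojic acid, sulcotrione and both. Pilot 0.1, 0.5 and 1 mM kojic acid and 10, 50 and 200 µM sulcotrione, added at inoculation, and include uninoculated controls. Measure supernatant absorbance at 400 nm against dry weight, since mycelial clumps make optical density unreliable. Less pigment with normal growth implicates that route, although no effect could just mean poor uptake.

Collect supernatants at the first visible browning, acidify to pH 2 to 3 and freeze them, because the precursors disappear into pigment. Homogentisate can be almost gone while the broth is still darkening, and L-DOPA alone would not establish DOPA melanin. The timing is uncertain in Streptomyces, so also sample either side of that first colour, at intervals of 12 hours or less. Order L-DOPA and homogentisate standards now. Upstairs, use a C18 column with 2 to 5% methanol in 0.1% formic acid, reading at 280 and 290 nm. Spend day one on standards and spiked broth, and day two on samples.

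FTIR is only supporting characterisation, as melanin spectra overlap heavily. If neither inhibitor works, test whether fresh supernatant turns 2 mM L-DOPA orange-red at pH 6.8 faster than a boiled control, and whether kojic acid stops it. Agreement between inhibition and precursor data justifies writing that your results strongly support that pathway.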